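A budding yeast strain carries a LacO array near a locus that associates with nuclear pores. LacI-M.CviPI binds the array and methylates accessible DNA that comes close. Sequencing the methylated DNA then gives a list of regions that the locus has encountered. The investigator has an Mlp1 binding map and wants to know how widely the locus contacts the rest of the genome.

A hasty count can make a well-connected locus look isolated, because the count also depends on where the array sits. The design follows from how the marks arise.

Methylation is stable, so the signal accumulates over the encounters made during induction. Flanking DNA is always within reach, whereas distant DNA is marked only when movement brings it and the array together. An array beside a pore anchor probably moves little, while a longer tether explores more space. Local signal can therefore be excellent even when distant detection is poor. Within about 3 kb of the anchor, expect several-fold to over tenfold fewer distant contacts than at 6–9 kb.

1. Since the closest anchor should limit movement, measure to the nearest Mlp1 peak on either side.
2. Since discovery needs reach, insert the array 7–9 kb away. Much farther out, partners increasingly lie away from pore sites. Reserve 2–3 kb for selecting the closest partners.
3. Since free enzyme also methylates, include an array-free control. Use 256 repeats and about two hours of weak induction, titrated for the best local signal over that control.
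4. Since marks fall on accessible DNA, immunoprecipitate methylated fragments and count reads per nucleosome-depleted region. Require log2 fold change above 0.7 and adjusted P below 0.05. Score gains beyond 30 kb or on other chromosomes as distant.
5. Since placement affects counts, report each anchor distance and compare only similar ones. Repeat sparse, close viewpoints beyond 6 kb.
6. Since proximity does not prove pore involvement, compare Mlp1 binding among partners with all nucleosome-depleted regions, delete both MLP1 and MLP2, and confirm selected pairs by targeted 3C.

The mobility explanation is inferred, and local context may contribute. Check the spacing with two insertions at your locus, and do not assume it holds for other anchors, array lengths, organisms or ligation assays.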